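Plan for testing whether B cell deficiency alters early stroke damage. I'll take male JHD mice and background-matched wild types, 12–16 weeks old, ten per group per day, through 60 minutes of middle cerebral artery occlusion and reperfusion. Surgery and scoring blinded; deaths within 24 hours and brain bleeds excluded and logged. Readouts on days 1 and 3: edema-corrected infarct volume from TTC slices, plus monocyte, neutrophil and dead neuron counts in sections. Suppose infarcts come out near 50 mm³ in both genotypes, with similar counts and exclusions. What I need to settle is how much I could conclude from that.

The comparison assumes that both genotypes receive a similar insult. Occlusion and reperfusion vary between mice, but with a blinded surgeon and a fixed 60 minutes, that variation should widen the scatter without favoring either group. To conceal a real effect, JHD mice would need systematically different blood flow, in the opposite direction and of about the right size to cancel it. Their defect is in immunoglobulin heavy-chain assembly, and background matching removes the main source of differences in collateral vessels. Similar deaths and bleeds also argue against unequal severity or selective loss of the worst strokes. Such cancellation is too unlikely to change my reading.

Precision sets the practical limit. Assuming a rough SD of 15 mm³, ten mice per group gives a standard error for the difference of about 6.7 mm³ and a 95% interval of about ±14 mm³ on each day. That is nearly 30% of a 50 mm³ infarct. I will report the actual intervals using the numbers remaining after exclusions. Matching monocyte, neutrophil and dead neuron counts would add support, although they partly track infarct size.

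I could conclude that lifelong B cell deficiency has no large effect on infarct volume, and no detectable effect on these cell counts, through day 3 in young adult males in this model. Infarct differences below roughly 25–30% and effects on later recovery would remain open.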